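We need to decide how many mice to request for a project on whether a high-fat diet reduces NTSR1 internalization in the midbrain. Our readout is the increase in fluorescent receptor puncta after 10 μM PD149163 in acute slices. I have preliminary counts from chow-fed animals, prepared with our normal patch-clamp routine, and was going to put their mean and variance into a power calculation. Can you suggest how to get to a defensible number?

Collect new pilot counts first, using slices held in the reversible antagonist SR48692. Slice preparation likely releases native neurotensin, sending receptors inward ahead of your baseline. Your present mean may understate the response, and if diet alters that release, it could mimic a trafficking difference. More mice would not remove that bias.

1. Make carbogenated cutting solution with (mM) 87 NaCl, 75 sucrose, 25 NaHCO₃, 25 glucose, 2.5 KCl, 1.25 NaH₂PO₄, 0.5 CaCl₂ and 7 MgCl₂, and take 250 μm sections at 4 °C.
2. **Transfer them to the same solution plus 1 μM SR48692, and leave each there until its turn for imaging.** Allow 30 minutes at 33 °C before holding at room temperature. Treat both diets identically.
3. Image at 31–34 °C in carbogenated, drug-free ACSF of (mM) 125 NaCl, 25 NaHCO₃, 25 glucose, 2.5 KCl, 1.25 NaH₂PO₄, 2 CaCl₂ and 1 MgCl₂.
4. Get a baseline stack, start 10 μM PD149163, and sample every quarter hour for an hour. Stay with this dose, because it gives a clear response even with carryover. Avoid potency, onset or low-dose endpoints, which carryover could skew.
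5. Subtract each slice's starting count of vesicle-sized puncta. Untreated and always-blocked controls should stay level or dip, with agonist slices separating by 15–30 minutes. If surface labeling is good but responses lag, wash longer in both groups.
6. After each run, swap out agonist-exposed components and flush antagonist-exposed ones with 70% ethanol, then water.
7. Stimulate some sister slices without pretreatment. The evidence is sparse, the mechanism is inferred, and you cannot rescue your old counts with a known correction factor. Repeat this validation if you add another receptor.

Now average the changes within each mouse at a preselected time. For 80% power at a two-sided 5% level, you need roughly n = 16s²/d² mice per diet, where s is the between-mouse standard deviation and d is the smallest difference worth detecting. Confirm small values of n with a t-based calculation.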